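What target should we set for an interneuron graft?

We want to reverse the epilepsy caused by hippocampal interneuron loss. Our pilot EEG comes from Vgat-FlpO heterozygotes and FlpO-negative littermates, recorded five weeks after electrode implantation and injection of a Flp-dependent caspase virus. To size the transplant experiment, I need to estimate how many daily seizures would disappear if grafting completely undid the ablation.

Best answer: Most people would subtract the noncarrier rate from the ablated rate. That could greatly inflate your target, because operated carriers can seize without ablation, sometimes about as often as mice ablated weeks earlier. Evidence across colonies is limited, so check yours first.

Randomize identically operated carriers to inducible ablation or control treatment. After two weeks of recovery, record at least one baseline week, trigger ablation, and continue through week five. Subtract the controls' mean change in seizure frequency from the ablated group's mean change. Size your graft experiment around that excess.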